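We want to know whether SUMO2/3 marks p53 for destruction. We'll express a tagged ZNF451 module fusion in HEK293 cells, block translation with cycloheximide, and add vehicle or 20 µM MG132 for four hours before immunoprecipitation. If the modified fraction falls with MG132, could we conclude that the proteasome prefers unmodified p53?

Dilution by newly made protein is the obvious objection, but your translation block covers that. I am more concerned that the treatment raises demand for a communal resource, which can starve any one user. A dense fungal colony barely responds to a bacterial pigment inducer, possibly because each cell receives so little. In your cells, accumulating conjugates could absorb SUMO2/3, and the resulting fall would masquerade as selective degradation.

You therefore couldn't draw that conclusion. MG132 can itself lower module-driven modification, probably by limiting free SUMO2/3. This isn't consistent between laboratories, so measure free SUMO2/3 and total fusion, and check the pellet. Less free SUMO with unchanged fusion would favour depletion. Omit MG132 when you want peak modification, and judge stability against a control with both SUMO-interacting motifs mutated, because single mutants can keep some activity.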